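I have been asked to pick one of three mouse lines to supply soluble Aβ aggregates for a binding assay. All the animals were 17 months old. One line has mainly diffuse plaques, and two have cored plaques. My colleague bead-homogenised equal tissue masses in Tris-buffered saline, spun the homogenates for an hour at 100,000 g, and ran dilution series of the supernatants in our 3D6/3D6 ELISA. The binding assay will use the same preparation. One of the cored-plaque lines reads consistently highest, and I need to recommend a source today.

My inclination is to take the line that reads highest. Before I do, is there any reason this signal would misrepresent what we want?

The mix of plaque types reminds me of when there would be. After a spin of only 16,000 g, a supernatant still holds large aggregates, probably including pieces of diffuse plaque released by homogenisation. A line with loose deposits can then come first despite having few small oligomers, and drop to last after ultracentrifugation. With such data I would have to spin a portion harder before saying anything about the more soluble pool.

But these samples were spun at 100,000 g for an hour. The large fragments are already in the pellet, and the binding assay will use the very fraction that was measured. There is no change of spin to upset the order, and a comparison at two forces would not affect my choice. I can read the results in the ordinary way.

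1. I will use the dilution points that fall within the standard curve, subtract blanks, and check that the dilution-corrected concentrations agree.
2. I will look at the individual animals to confirm that the lead is larger than the ordinary scatter within each line.
3. For each line, I will multiply the recovered supernatant volume by the dilution factor that reaches our target signal. The tissue masses were equal, so I can compare these yields directly.
4. I will divide the working volume we need by the yield per brain and round up, allowing for repeats.
5. I will request tissue of the same age and keep the preparation unchanged.

Assuming the recovered volumes are similar, my recommendation is the cored-plaque line with the highest reading. I will describe the material as Aβ aggregates that remain soluble at 100,000 g.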